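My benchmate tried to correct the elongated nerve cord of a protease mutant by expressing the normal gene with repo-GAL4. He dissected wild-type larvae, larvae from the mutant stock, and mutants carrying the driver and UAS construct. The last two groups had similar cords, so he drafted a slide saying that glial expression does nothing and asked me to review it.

Cord length in his rescue larvae reflects the driver insertion as well as the expressed gene. Because repo-GAL4 disrupts repo, a gene glia need, one copy may worsen elongation, and real rescue could merely cancel that increase. Whether it does so in this mutant needs testing. He should measure mutants carrying the same driver chromosome without the construct, subtract the rescue group's mean from theirs, and report that difference with its confidence interval. Until then, the slide should say only that normal length was not restored.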